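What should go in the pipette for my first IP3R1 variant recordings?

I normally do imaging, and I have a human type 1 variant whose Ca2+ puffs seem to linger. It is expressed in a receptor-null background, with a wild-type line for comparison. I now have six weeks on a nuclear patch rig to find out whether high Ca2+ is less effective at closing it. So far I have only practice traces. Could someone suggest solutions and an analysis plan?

Best answer: Build your main experiment around 100 µM Na-ATP, 1 µM IP3 and no Mg2+.

You may be offered a recipe with 5 mM ATP because it gives lively channels and sounds physiological. However, most cellular ATP is bound to Mg2+. The free form, which sets this receptor's Ca2+ sensitivity, is roughly 10 to 100 times scarcer, and its EC50 is near 150 µM. Saturate it and a real inhibition defect can vanish entirely. You could spend all six weeks adjusting IP3 without recovering it.

Here is the order I would work in.

1. Prepare free Ca2+ at 0.05, 0.2, 1, 10, 30, 100 and 300 µM with appropriate chelators. ATP binds Ca2+ but is a poor buffer at 100 µM, so calculate and measure each ATP set independently.
2. Map wild type first. Low ATP leaves the peak about as tall but pushes it to higher Ca2+, so stopping at 10 µM could miss inhibition altogether. Go beyond 300 µM if needed.
3. Record the variant across the range, spending most patches for both lines where wild type is turning off.
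4. Run both again with 5 mM ATP to learn whether the effect depends on ATP, and recheck any difference using 10 µM IP3.
5. Fit the rise and fall in open probability individually using Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). The A terms are plateaus, K is the half-maximal concentration and p is the steepness. You are looking for the same rise but more activity during the fall.
6. Make sure the variant is silent without IP3.

Also repeat your imaging at matched expression, checking agonist sensitivity and spontaneous puffs as well as decay. If the phenotype persists while patches look ordinary, question your solutions before abandoning the idea. Support for this advice is limited to one site and two ATP levels, so step 4 is your own test of it.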